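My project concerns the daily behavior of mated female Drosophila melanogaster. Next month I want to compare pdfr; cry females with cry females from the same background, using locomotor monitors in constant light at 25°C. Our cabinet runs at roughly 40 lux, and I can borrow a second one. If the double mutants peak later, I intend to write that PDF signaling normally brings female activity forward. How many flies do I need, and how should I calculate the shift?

Borrow the second cabinet and make it bright, because your conclusion needs to survive a change of lighting. Young pdfr; cry males peak roughly six hours after cry controls in dim constant light, yet that lag nearly vanishes at 1,000 lux. Control males shift by under an hour. Whether females do the same is an open question, so test for it before generalizing from 40 lux.

Set one cabinet to 30 lux and the other to 1,000, with matching lamps and both at 25°C. Take lux and irradiance readings where the tubes will sit. Allow about 30 females of each genotype per cabinet, or about 120 altogether, matched for age and mating history. Run all four groups at once, with five or six days of 12:12 light-dark and then nine days of continuous light.

For every female, fit a cosine to day two of continuous light and note when it peaks. Use that early day as a precaution, since double-mutant rhythms in males tend to fade after four or five cycles. Keep days three to nine for scoring rhythmicity and period.

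Look at whether each group's peaks cluster, and leave the group without a phase if they don't. Otherwise, multiply each peak hour by 15 to get degrees, average the sines and cosines, and convert atan2(mean sine, mean cosine) back to hours. Within each cabinet, calculate d as double mutant minus control, and report ((d + 12) mod 24) − 12. A positive answer is a delay, unless it lies so near twelve hours that direction is ambiguous.

Should the cabinets give different answers, add intermediate intensities and report each one. Should both show a similar delay, write that females lacking PDFR and CRY peak later than cry females between 30 and 1,000 lux.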